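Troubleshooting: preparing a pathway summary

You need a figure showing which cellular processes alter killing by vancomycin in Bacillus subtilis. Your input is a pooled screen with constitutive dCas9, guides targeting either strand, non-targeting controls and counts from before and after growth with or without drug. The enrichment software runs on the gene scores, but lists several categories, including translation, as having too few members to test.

Restore the missing genes before rerunning enrichment. Strong coding-strand guides against ribosomal genes drop out without treatment, and pipelines often discard the surviving template-strand guides, although these provide partial knockdown.

For affected essential genes, average template-strand log2(drug/untreated) frequency ratios. Test these by pathway against non-targeting controls and display them in a separate, labeled panel. Expect translation to move toward tolerance as a group, while treating flat scores as inconclusive. Support comes from one other species, so verify protection with absolute colony counts, which also exclude enrichment caused merely by slow growth.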